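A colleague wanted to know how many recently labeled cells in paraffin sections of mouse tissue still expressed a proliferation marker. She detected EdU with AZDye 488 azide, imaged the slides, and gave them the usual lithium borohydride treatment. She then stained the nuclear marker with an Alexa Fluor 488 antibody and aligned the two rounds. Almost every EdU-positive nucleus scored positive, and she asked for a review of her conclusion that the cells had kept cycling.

A second-round image records the new stain plus whatever survived bleaching. Borohydride inactivates Alexa Fluor 488 on antibodies, but EdU clicked with AZDye 488 stays bright through repeated treatments. Her labeled nuclei would therefore look positive with or without the marker, and the count supports neither continued cycling nor exit.

She should stain an adjacent section with the marker in a well-separated channel, leaving green to EdU from the click onward. If the antibody must be green, she should image it first, bleach with 1 mg/mL lithium borohydride for 15 minutes, confirm that its signal is gone, and then click. Earlier borohydride does not noticeably impair the reaction.

Two controls belong in the repeat. She should image after each bleach, before restaining, at the next round's settings. She should also process a section without the later antibody, since the share of its EdU-positive nuclei passing her marker threshold estimates the false-positive rate. The evidence for persistence is qualitative, so she has no established correction factor to apply to the old images.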